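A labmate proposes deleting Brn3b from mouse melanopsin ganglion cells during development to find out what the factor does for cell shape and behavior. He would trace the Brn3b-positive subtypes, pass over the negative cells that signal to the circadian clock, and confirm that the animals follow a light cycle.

Both shortcuts would hide a phenotype. The clock-projecting M1 cells develop smaller somas and arbors in this knockout despite their negative label. Males still follow the light cycle, but less well, so a pass-or-fail test misses the behavioral change too.

He should count those M1 cells and compare their shapes across genotypes at matched retinal locations. He should also examine their Brn3b mRNA directly, using confirmed knockout tissue as background, and score rhythm amplitude, light-phase activity, and onset timing and variability. With those additions, the project should go ahead.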